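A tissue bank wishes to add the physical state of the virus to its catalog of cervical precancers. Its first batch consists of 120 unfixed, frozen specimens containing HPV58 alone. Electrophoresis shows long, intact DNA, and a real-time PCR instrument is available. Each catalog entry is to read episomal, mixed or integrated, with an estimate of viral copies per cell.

The most consequential choice is how much viral DNA lies within the amplicons. Integration can open the genome in early or late genes, and PCR notices only damage to the segment it copies. The customary E2 test finds about three quarters of integrations, whereas continuous coverage of E1 through L1 finds over nine tenths. How much of that gain comes from longer products and how much from extra regions is unknown, so retain both.

Prepare genotype-specific probe assays for E1, E2, E4/E5, L2 and L1, each 1–2 kb and together nearly gapless. Calibrate them individually, along with an E6/E7 assay of matching size, and confirm efficient amplification with extended cycles. Then compute R = lowest tile count ÷ E6/E7 count.

Enter values over 0.9 as presumed episomal, values of 0.1–0.9 as mixed and values under 0.1 as integrated. Check these working limits with replicate intact controls and some sequenced junctions. Viral load is twice the E6/E7 count divided by a single-copy human gene count. Annotate negatives beyond about 40 copies per cell as less certain. Later batches of fixed or degraded tissue will not support these long products.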